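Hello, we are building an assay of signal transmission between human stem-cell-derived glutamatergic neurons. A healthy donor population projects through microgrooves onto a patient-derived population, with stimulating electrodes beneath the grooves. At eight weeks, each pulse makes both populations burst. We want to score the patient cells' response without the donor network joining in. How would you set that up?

Treat the donor compartment with the receptor blockers CPP and CNQX, both at 50 µM, so its cells stop exciting one another while their axons remain usable. Tetrodotoxin risks silencing the axons in the grooves despite opposing flow, making spontaneously active patient cells look almost unresponsive.

Fill the patient side 2 mm higher, pause for 20 minutes, then compare evoked spikes with pretreatment counts. You want donor bursts abolished and patient responses retained. Pilot this first, since the approach comes from mouse neurons and may miss activity driven by other transmitters.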